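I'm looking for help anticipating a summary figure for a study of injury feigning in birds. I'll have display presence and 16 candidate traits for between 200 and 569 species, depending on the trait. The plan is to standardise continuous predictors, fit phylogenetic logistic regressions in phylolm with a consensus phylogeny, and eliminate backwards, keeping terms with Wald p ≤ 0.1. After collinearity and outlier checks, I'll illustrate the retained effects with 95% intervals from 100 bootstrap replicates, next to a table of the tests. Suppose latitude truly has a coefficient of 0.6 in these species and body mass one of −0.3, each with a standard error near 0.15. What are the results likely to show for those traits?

Your two effects sit about four and two standard errors from zero, against a retention threshold of 1.645, so latitude has plenty of room and mass has little.

I did wonder whether 100 bootstrap replicates would be enough. Each percentile endpoint will wobble by roughly 0.04, against an interval half-width near 0.29. That could move a borderline mass interval across zero, but it won't change the overall picture or the Wald-based selection. More replicates would simply tidy the figure.

Missing traits could also matter, since dropping from 569 species to 200 inflates errors about 1.7-fold. Provided your 0.15 describes the species actually fitted, that cost is already included.

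Expect latitude to be retained about 99% of the time, near 0.6, with an interval of roughly 0.3 to 0.9 and typically p below 0.001. Mass will probably appear as a weaker negative effect: an estimate of −0.3 gives an interval of about −0.59 to −0.01 and p near 0.05. Roughly, it has a 52% chance of being retained with an interval excluding zero, 12% of being retained with one crossing zero, and 36% of being dropped. When retained it will average nearer −0.39, and being dropped would not show that mass has no effect.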